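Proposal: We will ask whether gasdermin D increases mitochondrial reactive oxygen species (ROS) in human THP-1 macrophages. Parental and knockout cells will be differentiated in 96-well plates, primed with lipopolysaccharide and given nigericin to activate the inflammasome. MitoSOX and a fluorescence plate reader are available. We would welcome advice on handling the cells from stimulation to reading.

Review: Your treatment affects both the quantity measured and whether a cell remains measurable. In such designs, the cells that react most are often the ones omitted. Mouse blood stem cells, for example, lower their CD201 marker early in inflammation, so sorting for that marker throws away the responders.

Your responders are liable to disappear physically. Parental cells will undergo pyroptotic rupture, whereas knockouts should initially persist. Since a well's fluorescence depends on how many cells it retains, I suspect that parental ROS will be understated, and that you could dismiss a real contribution from gasdermin D.

I recommend testing each line, stimulated and unstimulated, with and without 5 mM glycine. Its value is that it blocks rupture while the pores you are studying stay active. Start an hour before nigericin, and include it in the dye, washes and reading buffer.

The supporting evidence is limited and comes from infected mouse macrophages, so validate protection in THP-1 cells. Sample supernatants before staining: glycine should bring parental lactate dehydrogenase release close to the knockout's. If it doesn't, shorten or weaken the stimulus. Once lysis matches, look for a parental excess that was absent without glycine.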